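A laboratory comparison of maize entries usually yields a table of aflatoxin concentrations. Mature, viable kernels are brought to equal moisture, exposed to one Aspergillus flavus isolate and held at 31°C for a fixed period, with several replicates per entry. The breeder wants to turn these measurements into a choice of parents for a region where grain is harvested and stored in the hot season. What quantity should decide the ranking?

Measure candidates at both 31°C and about 35°C, and rank them by their worse result.

To see why, write toxin for entry i at temperature T as A(i,T) = F(T) × S(i,T). Here F is the fungus's output on undefended grain, and S is the fraction that the living kernel permits. Taking logarithms gives log A = log F + log S.

Subtracting one entry from another cancels F, but leaves their difference in log S at that temperature alone. Warming to 35°C may reduce F only modestly while S climbs toward one, erasing a resistant entry's advantage. No amount of replication at 31°C reveals this.

Therefore run both temperatures together, matching the upper one to local records, with other conditions fixed and at least three replicates in each of two runs. Fit log A = entry + temperature + entry × temperature. The interaction captures changing advantages. Favour the smallest value of max(mean at 31°C, mean when hot).

Killed kernels at each temperature approximate F, though autoclaving may also damage surface barriers. How often heat defeats resistance is unknown, so measure every finalist.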